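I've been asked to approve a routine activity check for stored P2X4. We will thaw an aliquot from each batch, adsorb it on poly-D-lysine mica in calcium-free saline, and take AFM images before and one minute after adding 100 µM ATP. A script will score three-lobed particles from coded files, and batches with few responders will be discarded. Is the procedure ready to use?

Scoring bias would be most people's objection, but a script reading coded files deals with it.

What bothers me is that a sample must move to pass, yet we start by fastening it down. A mount that opposes motion, or withholds the stimulus, can make sound material fail a functional test. Here that mount is polylysine, which probably restricts the subunits or sequesters ATP. Whatever the mechanism, P2X4 on it shows no clear change at 100 µM and needs minutes even at 1 mM. We would throw away active batches.

I'll rewrite the check around weak adsorption, where the response takes seconds. Bare mica gets 1 M KCl in 10 mM Tris-HCl, pH 8.0, for 30 minutes, followed by imaging buffer and protein. We'll record a baseline and uncage 200 µM caged ATP while scanning, expecting roughly two-thirds of a good batch to respond. The script must tolerate wandering particles, locating them in each frame and averaging about ten per time point, without picking only the lobed ones.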